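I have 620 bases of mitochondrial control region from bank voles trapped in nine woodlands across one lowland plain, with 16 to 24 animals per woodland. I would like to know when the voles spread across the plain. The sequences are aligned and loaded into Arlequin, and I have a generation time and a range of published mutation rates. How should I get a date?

Fit the spatial expansion model to each polymorphic woodland, but overlay the observed and expected mismatch curves before converting τ. The model allows just one nonzero peak. Given two, it tends to follow the dominant one and can still pass, so woodlands sharing a history can receive dates that differ severalfold.

Next, pool woodlands with no major barrier between them. Check that the pooled peaks recur within woodlands, since structure also creates peaks.

With one consistent peak and an adequate fit, use τ and its bootstrap interval. If two recur, or τ splits into two groups, do not average. Simulate one and two expansions in SPLATCHE, modified if necessary, matching your sample sizes. Compare your curves with the mean, 95% envelope and individual runs of 1,000 replicates.

Date each supported peak as years = mode × g/(2μ × 620), with g in years per generation and μ per site per generation. Report ranges across woodlands and rates. Two dates remain provisional because secondary contact looks similar, so map haplotype clusters and check nuclear markers.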